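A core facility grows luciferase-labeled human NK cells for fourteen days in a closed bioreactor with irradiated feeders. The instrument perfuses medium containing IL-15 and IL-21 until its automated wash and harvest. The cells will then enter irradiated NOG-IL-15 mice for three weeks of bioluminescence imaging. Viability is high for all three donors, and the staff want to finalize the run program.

**Why is the usual wash-and-inject approach inadequate?** Washed cells remain highly activated and can cause donor-dependent, sometimes severe weight loss within 48 hours.

**How should the program change?** Wash two to four days before harvest, then culture in cytokine-free RPMI with 10% serum. Activation subsides, and host IL-15 supports the cells after injection, with no apparent cost to engraftment.

**How can staff tell that it worked?** Evidence is limited, so they should pilot each donor, looking for lower CD69, steady weight, minimal plasma human IFN-γ and persistence at three weeks.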